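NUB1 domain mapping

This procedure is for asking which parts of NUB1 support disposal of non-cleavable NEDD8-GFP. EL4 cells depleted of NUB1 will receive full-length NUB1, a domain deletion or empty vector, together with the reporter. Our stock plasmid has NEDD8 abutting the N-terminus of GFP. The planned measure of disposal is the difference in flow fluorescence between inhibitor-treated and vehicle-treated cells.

1. Reclone the reporter with SIINFEKL separating NEDD8 from GFP. This is the most important step. In EL4, the stock fusion produces roughly five times less signal per unit of accumulated protein than a ligand-stabilized GFP reporter. Working and inactive NUB1 constructs could therefore look alike. The spacer version is still cleared quickly and brightens much more after 2 h in 10 µM MLN7243. Do not substitute a favorite linker untested, because rescue is established only for this one.

2. Calibrate in the cells you will use, with full-length NUB1 present. In parallel, express a well-characterized fluorescent GFP whose instability requires ubiquitination. Treat both for 3 h with 10 µM MLN7243 or DMSO. The reference is needed because the spacer cannot be assumed to give normal brightness.

3. Take flow and blot aliquots from the same tube, so that both describe the same cells. Probe for GFP and stay within the linear range, since saturated bands understate protein gain.

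4. Inspect band sizes. Intact reporter runs at approximately 36 kDa and free GFP at approximately 28 kDa. GFP that has lost NEDD8 no longer reports its disposal.

5. Subtract DMSO from drug values, then divide the fluorescence difference by the protein difference for each reporter. Proceed with flow if intact fusion accumulates and the quotients are similar. If the fusion's is severalfold smaller, or cleavage predominates, map by blot while the junction is redesigned.

6. Blot every deletion that shows no fluorescence shift, since these are the samples from which you will infer that a domain is required. This matters especially with proteasome or autophagy inhibitors, for which the spacer has yet to be validated.

7. If work must begin before recloning, read the stock fusion by blot, which sacrifices single-cell information but detects the buildup. Move the deletion panel to flow once the new reporter passes step 5.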